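An NMR spectroscopist would naturally assume that a protein's signal decays equally fast with or without a small peptide attached. When the bound form actually decays much faster, the fit compensates by reporting less complex, and binding looks too weak.

Likewise, a geneticist may allow for one past population expansion when the DNA suggests two. The fit follows whichever signature dominates at each site, so places with one history receive different dates. In both cases, an untested simplification reappears as a finding.

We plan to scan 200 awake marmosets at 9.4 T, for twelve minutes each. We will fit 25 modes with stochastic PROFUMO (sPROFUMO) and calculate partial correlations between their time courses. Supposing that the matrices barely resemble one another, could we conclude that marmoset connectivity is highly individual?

Our simplification is 25 time courses, and our edges, like the binding strength and dates, must absorb whatever it omits. Merged subnetworks could therefore masquerade as individuality. Unlike the spectroscopist, who can consult a titration, we have no independent measurement and must compare fits.

In large human cohorts, 100–150 modes make connectivity sparser and much more uniform, even with short scans, probably by representing subnetworks alongside their parent networks. For marmosets this remains a suspicion, so withhold the conclusion until you have tested it.

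1. Add fits at 100 and 150 modes.
2. Count genuine surviving modes. Classic PROFUMO can leave about 40, and sPROFUMO alone may not cure this.
3. Recompare animals. A marked rise in agreement would show that the apparent individuality depends on the model.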